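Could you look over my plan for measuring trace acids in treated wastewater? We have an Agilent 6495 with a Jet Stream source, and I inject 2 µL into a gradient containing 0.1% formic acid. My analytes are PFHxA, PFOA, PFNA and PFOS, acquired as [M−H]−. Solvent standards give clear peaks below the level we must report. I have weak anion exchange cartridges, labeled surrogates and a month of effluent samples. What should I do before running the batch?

Your peak areas arise from ions released by charged droplets, and the additive influences how efficiently each class of compound forms those ions. For sartans detected as [M+H]+ on your type of source, the influence is large: most can gain about tenfold when 1 mM ammonium fluoride takes the place of formic acid. Your analytes are all perfluorinated acids in negative mode, where you should expect a difference of only tens of percent. Your sensitivity is already adequate, so stay with your present eluent.

First, run an instrument blank and a full procedural blank. Tubing, caps and solvents can contribute these compounds, and the background may determine how low you can report.

Second, calibrate over the range you expect in the extracts and confirm linearity. Establish where the weaker transition of each compound reaches a signal-to-noise ratio of 10.

Third, add your surrogates to the effluent and load it at neutral pH onto conditioned mixed-mode weak anion exchange cartridges. Wash with methanol to remove neutrals and bases, then elute the acids with ammoniated methanol. Bring the extracts into the same solvent as your standards.

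Fourth, split an extract and spike one portion. Subtract the unspiked area from the spiked area, divide by the area of a solvent standard at the added concentration, and multiply by 100. Aim for 80–120%. If you fall well outside that range, try dilution or further cleanup, and confirm that you still meet the reporting level. Keep the surrogates in either case, because suppression can survive extraction.

Finally, run the samples with blanks and check standards spaced through the sequence, and calculate concentrations from the analyte-to-surrogate area ratios. Confirm each detection by its retention time and transition ratio. Once these routine checks pass, you can report the results from your formic acid method.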